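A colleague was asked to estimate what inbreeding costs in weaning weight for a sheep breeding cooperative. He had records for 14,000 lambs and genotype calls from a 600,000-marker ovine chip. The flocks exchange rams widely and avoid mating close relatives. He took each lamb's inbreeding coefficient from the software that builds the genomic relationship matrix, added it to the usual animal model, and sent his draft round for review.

These flocks avoid close matings, so true inbreeding probably varies little between lambs. Much of the spread in his frequency-based coefficient, F_UNI, may then come from common alleles pairing by chance. If rare recessives cause the weight loss, that spread is noise, and the draft will understate the cost.

He should call autosomal runs of homozygosity from unpruned, unimputed genotypes, starting with a 1.5 Mb minimum. These inherited segments capture rare variants absent from the chip. Dividing their total by the sheep autosomal length gives F_ROH, which goes into the same animal model. His original slope should be near the new slope times var(F_ROH)/var(F_UNI). A ratio of one third would mean missing about two thirds of the cost.

The calling settings come from human arrays and must be revalidated for sheep, including minimum length and marker density. Experience elsewhere is also mixed, and F_UNI may do better if harmful alleles have drifted to high frequency in this breed. Before advising the cooperative, he should enter both coefficients together and see which retains the effect.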